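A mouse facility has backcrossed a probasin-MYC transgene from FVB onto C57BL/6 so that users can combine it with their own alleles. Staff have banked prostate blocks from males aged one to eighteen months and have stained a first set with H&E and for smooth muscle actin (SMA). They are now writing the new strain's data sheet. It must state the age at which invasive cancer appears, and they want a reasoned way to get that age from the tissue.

Most people would take the youngest age at which atypical glands lack an SMA ring. That works only if muscle loss coincides with invasion, and the sequence known from FVB mice shows why it may not.

The disease starts as prostatic intraepithelial neoplasia (PIN), with polarized columnar cells, open lumens and a nearly intact basal layer. Cells then stack up, lose polarity and bridge the lumen, forming cribriform PIN. This stage often loses almost all its muscle, yet keeps some basal cells and remains confined. Next, small nests extend into stroma through the gaps, giving apparent microinvasion. Finally, glands wholly lacking basal cells infiltrate stroma or fat, which is unequivocal carcinoma. Roughly, then:

Unsheathed lesions = bare cribriform PIN + apparent microinvasion + unequivocal carcinoma.

The first term can appear long before the others. In the slower FVB line, ventral PIN is present by four weeks and occasional cribriform lesions from eight, whereas microinvasion takes about a year. SMA alone could thus date cancer months too early. The procedure follows from the need to separate the terms:

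1. Add keratin 5 or p63 beside the H&E and SMA sections, verifying staining in benign glands. Luminal keratins mark both PIN and carcinoma and cannot separate them.
2. Trace each muscle-free border for flattened basal cells. As few may remain, confirm any absence at a deeper level.
3. Assign the stages above, recording basal status for every bud.
4. Give separate onset ages for apparent microinvasion and unequivocal carcinoma. Recheck the basal stains if carcinoma is common unexpectedly early.

Cytology offers no shortcut, because atypia declines from PIN to microinvasion and becomes marked again in larger tumors. Nkx3.1 loss and stronger MYC are likewise not required, and lymphocytes are merely suggestive.

This sequence comes from descriptive FVB work and needs revalidating in C57BL/6. Check the order of changes across ages, and stage a subset with and without basal stains to estimate overcalls, before settling the rules for the whole bank.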